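Deleting the Legionella adaptor IcmS is meant to reveal which proteins need it for export into host cells. At the usual stationary-phase harvest, however, the mutant also degrades a core part of the export machine, so even proteins that never use the adaptor appear to need it.

Similarly, trimming the last residue from a phosphorylated protein tail can seem to abolish its affinity for the partner 14-3-3. Affinity really falls only moderately, but in cells the trimmed tail also receives less of the phosphate that binding requires. Each experiment charges two defects to one account.

**Exercise.**

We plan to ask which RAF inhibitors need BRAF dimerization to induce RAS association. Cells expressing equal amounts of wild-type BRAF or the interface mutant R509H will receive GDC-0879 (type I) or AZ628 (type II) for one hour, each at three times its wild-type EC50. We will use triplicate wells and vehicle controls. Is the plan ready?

**Solution.** The plan assumes that the mutant keeps everything else the response needs, yet functions resting on common structure often fail together. Export needs its machine, 14-3-3 needs its phosphate, and a drug response needs bound drug. Any shortfall in binding would be scored as dimer dependence.

As it happens, R509H binds type I inhibitors roughly four to seven times more weakly, and type II inhibitors normally. The two drugs could thus appear to work differently when they don't.

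Before running the plan, titrate each against a fluorescent ATP-site tracer on both purified kinase domains. Determine the tracer's Kd for each protein, and calculate Ki = IC50 / (1 + [tracer]/tracer Kd). Extend the doses wherever binding is weaker. Measure cellular dimers too, since type II drugs can still dimerize R509H. Interpret a compound's result only where binding is preserved and dimers are eliminated.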